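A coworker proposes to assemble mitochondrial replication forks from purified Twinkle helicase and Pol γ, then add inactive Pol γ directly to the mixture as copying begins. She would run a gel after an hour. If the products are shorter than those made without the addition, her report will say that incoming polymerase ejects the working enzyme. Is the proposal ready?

It needs earlier samples and better comparisons. Inactive enzyme could shorten hour-old products just by occupying ends that active polymerase has already abandoned. At some forks, dead competitor ejects nothing and uninterrupted runs actually measure longer, so she should check how hers respond.

Have her follow synthesis over time with graded inactive doses, equivalent active doses and washed forks given no competitor. Unchanged early growth reaching one plateau across inactive doses points toward replacement. Immediate, dose-dependent shortening warrants repeating the challenge after washing. She should write "ejects" only if challenged forks then quit sooner than the washed controls.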